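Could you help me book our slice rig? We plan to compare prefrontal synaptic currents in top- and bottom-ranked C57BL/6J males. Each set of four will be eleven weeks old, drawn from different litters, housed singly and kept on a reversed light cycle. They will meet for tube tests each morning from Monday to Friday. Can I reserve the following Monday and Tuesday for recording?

That date assumes that the ranking test will also create the ranks, since these animals meet nowhere else. A brief contest can reveal a relationship, but probably gives too little interaction to build one. Your Friday winner could easily have lost on Saturday, and recording from arbitrarily labeled mice would dilute any real effect of rank.

Singly housed strangers that meet only in the tube can keep swapping places for a week. Laboratories differ on this, so let your own data confirm the date, but allow about two weeks after the initial five to seven days of single housing.

Spend six days on resident-intruder encounters, with every pair meeting once in each male's home cage for 30 to 60 minutes, twelve encounters per set. Score each male's share of the pair's defensive time, which predicts low rank where attacks and matched weights do not. Then run two tube round robins daily for at least seven days. Confirm the booking once winners repeat more often than coin flips would and ranks have held for four round robins.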